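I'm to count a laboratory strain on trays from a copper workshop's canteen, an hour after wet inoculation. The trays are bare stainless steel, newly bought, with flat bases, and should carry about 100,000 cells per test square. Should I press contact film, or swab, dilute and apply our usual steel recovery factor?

Reusing a recovery factor makes me pause, because it can mislead when the new surface differs from the calibration surface. On copper, contact plates can give 100–1,000 times more colonies than swabs, probably because injured cells survive on gel but not through elution.

That problem needs a surface that acts differently on the cells. These trays are new, bare steel, the very material our factor describes, and there the two methods nearly agree. Film would simply be overgrown at this load.

I'll swab a measured area, elute as usual, and plate tenfold dilutions. Then I'll count plates with 30–300 colonies and apply our normal factor.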